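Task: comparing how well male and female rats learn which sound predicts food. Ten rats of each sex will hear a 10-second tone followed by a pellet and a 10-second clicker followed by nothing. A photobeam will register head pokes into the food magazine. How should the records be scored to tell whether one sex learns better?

The usual score is tone-minus-clicker magazine time, which can make a learner look like a failure. Some rats discriminate in entries or latency while their time barely differs between cues. Switching to entries just misses others.

**Fix.** Report entries, percent time and first-entry latency for both cues in every rat. This matters most, even though it means more tests.

**Check.** Calculate each late-training cue difference separately on odd and even trials. If no mismatch between measures recurs, time can stay primary.

**If some rats miss one measure twice but discriminate in another.** Reverse latency (10 seconds minus latency) and z-score all three measures across each rat's trials, pooling cues. Calculate their mean and that rat's first principal component, oriented toward more responding. Plan on the mean as a future supplement unless the component distinguishes tone from clicker better.

**If the sexes differ.** The component has not been shown to distinguish poorer learning from a different way of responding. Schedule an independent test, such as lever pressing to earn each sound, before writing that either sex learns better.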